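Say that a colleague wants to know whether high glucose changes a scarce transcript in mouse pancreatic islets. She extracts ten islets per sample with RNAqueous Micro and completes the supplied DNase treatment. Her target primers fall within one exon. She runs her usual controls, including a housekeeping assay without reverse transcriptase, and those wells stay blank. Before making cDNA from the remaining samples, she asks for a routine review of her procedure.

The most useful addition is a qPCR for a multicopy repeat on RNA that has not been reverse transcribed. Her blank housekeeping wells do not establish that the RNA is free of genomic DNA. An ordinary gene supplies few templates per genome, while a repeat supplies many and, at similar PCR efficiency, reveals traces that the gene misses.

Completing the DNase step does not settle the matter either. DNA can survive this kit's treatment, as it does in small zebrafish embryo preparations. Whether islets behave that way needs checking, and her target primers would amplify any copies of the gene that remain.

She should proceed as follows.

1. Choose an ordinary mouse gene and a mouse repeat, such as B1. Both primer pairs must amplify genomic DNA, so a housekeeping assay that spans a splice junction will not serve.
2. Run each assay on 2 ng of RNA per sample, without reverse transcription. Include water and mouse genomic DNA. The DNA control must amplify for a blank sample to mean anything.
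3. Compare the samples with water. If neither assay exceeds it, continue. If only the repeat is weakly positive, further digestion is optional. If the gene amplifies or the repeat is strong, treat the RNA again.
4. Try Heat&Run as the first remedy. To 20 µL of RNA, add 2 µL of 10× buffer and 1 µL of HL-dsDNase. Incubate for 10 minutes at 37 °C, followed by 5 minutes at 58 °C. No cleanup is required.
5. Repeat both assays, since a second digest can leave some DNA behind.
6. If the gene or a strong repeat signal persists, try another kit on fresh islets. RNeasy Plus Micro, with its gDNA Eliminator column, is a sensible first choice and should get the same test.

Once the samples pass, she can make cDNA and compare the glucose conditions.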